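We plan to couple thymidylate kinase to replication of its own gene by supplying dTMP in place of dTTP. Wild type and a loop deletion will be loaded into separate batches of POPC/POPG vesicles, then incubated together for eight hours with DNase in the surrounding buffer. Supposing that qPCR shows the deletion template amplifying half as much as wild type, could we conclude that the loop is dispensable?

Most people would ask about DNA replicating outside the vesicles, but your DNase deals with that. My concern is that you would infer who made something from where it ends up, after hours in shared surroundings. Transferred material can give its recipient a trait that its genes don't encode. A marmoset with a transgenic littermate can have fluorescent sperm without detectable transgene in them, possibly because sibling-derived immune cells supply the protein.

Your wild-type vesicles could be the generous sibling, making a dead enzyme appear functional. With guanylate kinase, inactive templates do amplify beside separately loaded producers, probably because nucleotides cross the membrane despite their charge. For your enzyme and lipids this is only a suspicion, but it leaves your conclusion open.

Incubate each batch alone as well as in a 1:1 mixture, made after any freeze-thawing. If the deletion amplifies more beside wild type, it is being cross-fed, and if it amplifies only there, you have no evidence that it works. Before any pooled selection, try 30 mol% cholesterol, which partly curbs the effect with guanylate kinase, and repeat the comparison to see whether it helps you.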